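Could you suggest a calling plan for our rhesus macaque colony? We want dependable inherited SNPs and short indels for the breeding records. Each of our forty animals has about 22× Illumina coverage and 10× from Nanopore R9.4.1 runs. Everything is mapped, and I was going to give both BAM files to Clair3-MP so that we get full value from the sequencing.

Nanopore bases are inferred from electrical current, and R9.4.1 often misjudges repeat lengths. At 10×, those mistakes become competing indel alleles that obscure your already sufficient Illumina evidence. Using both could roughly double your error, even with a model trained for those depths.

Use Illumina only, reserving joint calls for animals below about 15× Illumina. Findings vary among labs and may not transfer to macaques, so try both routes on an independent truth sample at your coverage. For SNPs and indels separately, accept joint calling only if it reduces 1 − F1.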